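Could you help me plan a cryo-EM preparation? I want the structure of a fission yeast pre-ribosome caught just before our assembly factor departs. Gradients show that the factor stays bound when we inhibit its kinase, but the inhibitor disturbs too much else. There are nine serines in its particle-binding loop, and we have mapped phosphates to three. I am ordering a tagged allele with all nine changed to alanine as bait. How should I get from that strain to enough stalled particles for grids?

First establish which allele actually stalls. Nine substitutions in a binding loop could let the factor drop off without phosphorylation, leaving you purifying ordinary intermediates or free bait. A smaller change may block the signal while preserving attachment.

1. Add an alanine mutant of the three mapped sites to this order. Include overlapping pairs of them, those three plus an adjacent serine, the remaining six alone, and a triple glutamate control.
2. Use inducible expression, since an effective trap may inhibit growth even with wild-type protein present.
3. Compare every allele, including yours, with the wild type by growth, gradient blots and precursor rRNA levels.
4. Choose the bait giving the greatest retention together with stalled maturation. Relief by glutamates supports a release block, though a failed mimic does not exclude one.
5. Confirm that the bait stays bound in your purification buffer, then scale up using the pilot yield.

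Such masking has only a single-protein precedent, without direct binding measurements. Your nine-site allele could still win if the sites are redundant, so let the gradients decide before booking the microscope.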